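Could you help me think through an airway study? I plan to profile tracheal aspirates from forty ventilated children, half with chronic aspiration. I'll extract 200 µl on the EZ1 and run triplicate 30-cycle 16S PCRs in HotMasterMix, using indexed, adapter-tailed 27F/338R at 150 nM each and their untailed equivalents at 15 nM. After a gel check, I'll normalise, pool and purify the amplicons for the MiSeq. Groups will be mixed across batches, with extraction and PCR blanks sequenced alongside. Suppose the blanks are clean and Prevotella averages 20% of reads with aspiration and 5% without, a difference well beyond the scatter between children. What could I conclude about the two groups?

In this PCR, the 27F and 338R sequences determine which 16S genes are copied, while the tails supply the indexes and sequencing adapters. Long tailed primers can start inefficiently on genomic DNA, so a small amount of untailed primer helps generate early product. The tailed primers, in tenfold excess, then convert that product into a sequenceable library.

Could the short primers favour certain taxa and distort your comparison? They have the same binding sequences as the long ones, so they bring essentially the same matches and mismatches. Any small change in preference would also apply to every child's sample. To manufacture a fourfold difference, they would have to behave very differently in the two groups, and with one recipe and mixed batches there is no reason to expect that.

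You could therefore conclude that Prevotella makes up a substantially larger share of the tracheal bacterial community in the children with chronic aspiration, about 20% of reads against 5%. The clean blanks argue against reagent contamination, and mixing the groups across batches guards against a processing artefact. Prevotella is a common oral anaerobe, so the finding fits with more oral material reaching the lower airway, although the comparison itself establishes an association. Report it as a difference in relative abundance, with a confidence interval based on the twenty children in each group.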